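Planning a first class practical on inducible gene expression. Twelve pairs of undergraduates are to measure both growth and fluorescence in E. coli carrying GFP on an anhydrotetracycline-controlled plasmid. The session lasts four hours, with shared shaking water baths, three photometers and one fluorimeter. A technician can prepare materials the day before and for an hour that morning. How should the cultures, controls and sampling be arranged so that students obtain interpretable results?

Give each pair three exponentially growing cultures: induced GFP, uninduced GFP and empty vector plus aTc for autofluorescence. Rehearse once to fix the dose, induction time and fluorimeter gain. Include empty vector with and without aTc, because early induction may slow growth even without an insert, which students would blame on GFP. If those curves separate, lower the dose or start denser and induce nearer OD600 0.5.

1. The day before, the technician aliquots materials and starts overnights in M9 with glucose, casamino acids, thiamine and antibiotic, since LB fluoresces strongly.
2. About 90 minutes before class, they dilute these into warm bulk cultures at OD600 0.05.
3. In the first half hour, pairs dispense 20 mL into each of three 100 mL flasks and shake at 37 °C. If 36 flasks won't fit, share empty vector controls.
4. Students take a zero sample, then add 100 ng/mL aTc (kept dark), or solvent to the uninduced flask. Stagger pairs by two minutes, with four per photometer.
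5. Every 30 minutes for 150 minutes, they remove 1 mL, read OD600 (diluting above 0.6) and keep it on ice.
6. A demonstrator reads fluorescence at about 485/515 nm for the 0, 60, 120 and 150 minute samples. That makes 144 readings, so with a cuvette instrument, use only 0, 60 and 120 and share control readings.
7. Students plot log OD and blanked fluorescence per OD, subtracting the empty vector's fluorescence per OD.

Expect a lag while GFP matures. Keep a culture induced overnight as a positive control, and rehearsal data for anyone whose cultures fail.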